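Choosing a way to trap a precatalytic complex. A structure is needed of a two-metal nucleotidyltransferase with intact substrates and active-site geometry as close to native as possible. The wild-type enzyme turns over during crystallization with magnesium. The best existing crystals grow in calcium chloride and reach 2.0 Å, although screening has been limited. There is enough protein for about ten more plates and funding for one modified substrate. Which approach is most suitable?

I would buy the alpha,beta-imido analog of your nucleotide (NMPNPP or dNMPNPP) and use wild-type enzyme with magnesium. This keeps the attacking hydroxyl and native metals, usually with little distortion. Avoid beta,gamma analogs, which still react.

1. Check by gel or HPLC that the analog survives with enzyme and Mg over your crystallization time.
2. Use about four plates around the existing condition, replacing calcium with MgCl2 and including 1 to 2 mM analog and at least 10 to 20 mM Mg. Microseed from the calcium crystals.
3. Spend three on seeded broad screens, since calcium may not be essential, and reserve three for optimization.
4. Keep analog and Mg in the cryoprotectant. Look for octahedral sites with bonds near 2.1 Å and the attacking oxygen about 3.5 Å from the alpha phosphorus.

If crystals only grow in calcium, grow them with the analog and wash repeatedly into calcium-free solution with 50 mM Mg. Depending on the enzyme, the catalytic site may stay mostly calcium after a day, even with the nucleotide-binding metal fully exchanged. Refine Ca/Mg occupancies at each site separately and check for residual calcium in an anomalous map.

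If the analog binds poorly, grow with natural substrate in calcium, provided that blocks turnover, then freeze after Mg soaks lasting seconds to minutes. This can give native geometry, but often with mixed states, and it needs the same metal checks even if product appears. Calcium alone, a 3'-deoxy acceptor and catalytic carboxylate mutants are last choices because each disturbs the metal site.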